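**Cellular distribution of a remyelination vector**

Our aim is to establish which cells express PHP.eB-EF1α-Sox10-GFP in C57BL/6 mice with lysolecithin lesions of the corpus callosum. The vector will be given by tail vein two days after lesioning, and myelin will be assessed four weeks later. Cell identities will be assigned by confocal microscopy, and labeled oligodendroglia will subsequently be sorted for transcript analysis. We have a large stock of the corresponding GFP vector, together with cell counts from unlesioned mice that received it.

Expression should be mapped with Sox10-GFP itself in lesioned mice, using the treatment dose, route and timing. The existing counts cannot substitute for this group. PHP.eB reaches the brain through endothelium, which both the lesion and the cargo may alter, and a cell type's share can differ by more than an order of magnitude between vectors sharing a capsid and promoter. Support for this is limited and comes from stroke, so we will measure the effect in demyelination directly.

1. Lesioned and unlesioned GFP-only groups will accompany the therapeutic group. Comparing the two controls will show the effect of injury, and comparing the two lesioned groups will show the effect of cargo. Since Sox10 may change cell identity, we will add independent lineage tracing.
2. Tissue will be collected about 3 and 7 days after injection and at four weeks, so that brief endothelial or astrocytic expression is captured.
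3. Staining panels will pair GFP with Sox10, Olig2, CD31, NeuN, GFAP and Iba1, allowing for native Sox10 in oligodendroglia. We will also stain the capsid receptor Ly6A, treating any association with labeling as correlational.
4. The lesion center, its rim and contralateral white matter will each receive separate densities and percentages, because repair could change the tissue available for counting.
5. For each vector, mice per sorting pool will equal cells needed ÷ (GFP-positive cells recovered per mouse × oligodendroglial fraction). Both inputs will come from that vector's pilot and be verified by cytometry. If yields are impractical, we will sort by lineage marker regardless of GFP.
6. Populations without visible GFP will be assayed for vector-specific Sox10 RNA and vector genomes. Transcript comparisons will stay within cell types, since pooling all labeled cells would confound treatment with composition.

Counts alone will not establish whether a difference reflects barrier crossing, silencing, weaker expression or cell death. The map will also not predict delivery in primates, which lack this Ly6A-dependent entry route.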